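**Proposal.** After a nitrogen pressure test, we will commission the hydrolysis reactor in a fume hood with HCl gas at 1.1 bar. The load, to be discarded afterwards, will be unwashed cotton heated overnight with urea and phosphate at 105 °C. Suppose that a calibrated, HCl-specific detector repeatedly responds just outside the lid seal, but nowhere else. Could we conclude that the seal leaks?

**Review.** This load carries the remains of an unfinished reaction into a new one, where they can spoil the product. Indeed, expect it to blacken at once and permanently, probably because of leftover urea or its products. Making usable nanocrystals would require curing for two to three days, until the mass settled.

For that damage to mislead you, however, your conclusion would have to depend on the solid. Yours depends on finding HCl outside the vessel, and the solid is going to waste. Whatever color the cotton turns, a sound seal would contain the gas.

The inference holds, so keep the overnight preparation. If the detector responds, shut off the supply, purge, repair the seal and retest.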